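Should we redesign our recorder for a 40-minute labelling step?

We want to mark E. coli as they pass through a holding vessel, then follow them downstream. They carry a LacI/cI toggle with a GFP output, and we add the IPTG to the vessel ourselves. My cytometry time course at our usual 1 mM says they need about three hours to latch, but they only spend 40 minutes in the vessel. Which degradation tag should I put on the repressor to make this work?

Test higher IPTG concentrations against shorter exposures before you clone anything. Your three hours applies only to 1 mM. A dose that works continuously can be far too weak for a pulse, and fivefold more can sometimes cut hours to about half an hour. Try 1, 2.5, 5 and 10 mM, each for 15, 30, 40 and 60 minutes, keeping three hours as a positive control. Check growth, wash twice, and count on cells after several inducer-free doublings. If a tolerated dose marks enough cells within 40 minutes, you need no tag.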